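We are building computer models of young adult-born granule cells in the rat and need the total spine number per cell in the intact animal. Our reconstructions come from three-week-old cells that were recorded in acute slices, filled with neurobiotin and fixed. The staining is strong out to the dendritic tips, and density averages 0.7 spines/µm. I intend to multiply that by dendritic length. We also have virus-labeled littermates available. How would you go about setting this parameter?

Take the density from perfused littermates, because your fills could substantially underestimate the intact value. In mice, immature granule cells patched and fixed in slices can show only a little over half their perfusion-fixed density, even when strongly stained. Spine gains in sliced CA1 offer no reassurance, since they involve another cell type without patching.

Perfuse the rats when the labeled cells are three weeks old. Make sure the marker shows spines clearly, because dim labeling also lowers counts. Measure density in each dendritic layer, multiply by the reconstructed length in that layer, and add the products. Dividing your filled mean by the matched perfused mean will also give you a factor for your own protocol.

While you wait, run the model at both 0.7 and 0.7 ÷ 0.56, or 1.25 spines/µm, to see whether your conclusions change. Treat this purely as a sensitivity check. The 0.56 factor has slender support in mice and has not been established in rats. Once you have the perfused measurement, use it alone, without averaging in the filled values.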